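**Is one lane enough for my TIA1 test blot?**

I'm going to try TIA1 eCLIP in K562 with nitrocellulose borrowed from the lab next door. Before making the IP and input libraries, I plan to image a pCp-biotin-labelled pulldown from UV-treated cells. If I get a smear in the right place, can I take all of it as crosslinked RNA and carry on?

**Best answer:** Run two lanes. Some nitrocellulose gives K562 pulldowns around a tenth of their crosslinked signal without any UV, and even low-contaminant products can do it. Process an equal number of untreated cells, blot both on the borrowed membrane, and compare the area you'll cut. Above a fifth or so (a loose guide), also make libraries on a lower-background product and check that they agree about as well as replicates. Input-normalized enrichments generally hold up across membranes, so if the extra lane is faint and your smear is clear, carry on.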